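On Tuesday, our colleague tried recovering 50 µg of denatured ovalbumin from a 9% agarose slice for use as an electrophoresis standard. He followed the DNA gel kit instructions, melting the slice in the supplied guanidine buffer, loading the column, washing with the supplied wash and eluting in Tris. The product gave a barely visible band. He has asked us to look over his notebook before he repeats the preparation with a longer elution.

Waiting longer is unlikely to help. The kit's aqueous ethanol can wash protein away, and Tris alone is a poor eluent. Yet correcting both would leave the central omission: he heated the slice without a reductant. Protein handled that way appears to become trapped on the membrane, and reducing it at elution does not restore a good yield.

For the repeat, he should replace the guanidine with ten gel volumes of 7.5 M NaI and four of 3.75 M NaCl, for final concentrations of 5 M and 1 M. Fresh β-mercaptoethanol must go in at about 1% while the tube is still unheated. A pH just under 5 is appropriate, though less important for a protein this large. Brief melting, portionwise loading and an absolute ethanol rinse follow, then elution with 0.1% SDS in 20 mM Tris, pH 8.

Oxidative aggregation is only the presumed cause, so he should include a thiol-free tube and examine every fraction by SDS-PAGE. Protein in the desalted flow-through calls for more salt or acid. Protein absent everywhere is probably still bound.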